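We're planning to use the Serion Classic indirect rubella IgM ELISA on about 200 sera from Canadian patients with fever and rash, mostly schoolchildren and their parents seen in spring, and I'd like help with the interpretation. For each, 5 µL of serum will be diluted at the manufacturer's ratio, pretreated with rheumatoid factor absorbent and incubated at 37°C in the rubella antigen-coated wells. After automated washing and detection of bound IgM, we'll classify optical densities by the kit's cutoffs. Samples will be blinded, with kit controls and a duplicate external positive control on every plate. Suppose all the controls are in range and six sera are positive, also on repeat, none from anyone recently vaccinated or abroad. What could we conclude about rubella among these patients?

Let's follow the IgM from the patient. Rubella has been eliminated in Canada, so without travel or vaccination we expect almost no rubella-induced IgM. Spring rashes in schoolchildren and their parents instead suggest parvovirus B19, which can provoke cross-reactive or polyspecific IgM.

Dilution carries that antibody along. The absorbent deals with rheumatoid factor, but leaves other IgM behind. Whatever binds the coated well and survives washing is detected by the conjugate, regardless of which infection induced it. Repeating the assay reproduces that binding, and the controls show only that the plate worked.

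How much interference do we need? Six of 200 is 3%, so a specificity of 97%, quite plausible in patients with rashes, explains every positive. Even at a generous rubella prevalence of one in 1,000, we would expect only 0.2 true cases.

So we cannot conclude that these patients have rubella. Most likely all six are false positives, with parvovirus the leading suspect. We should notify public health promptly and seek rubella RT-PCR on early throat swabs, IgG avidity and paired IgG titres, while testing for parvovirus and measles and following up any pregnancy urgently. Negative sera drawn in the first few days of rash also cannot exclude rubella.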